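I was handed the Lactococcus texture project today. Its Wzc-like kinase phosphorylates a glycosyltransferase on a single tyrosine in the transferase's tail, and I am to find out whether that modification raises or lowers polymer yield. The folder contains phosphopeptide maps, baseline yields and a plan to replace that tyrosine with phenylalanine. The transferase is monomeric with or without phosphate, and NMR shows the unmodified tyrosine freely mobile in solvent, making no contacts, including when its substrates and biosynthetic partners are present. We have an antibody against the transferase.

Data like these arise when a kinase adds phosphate to a tyrosine hydroxyl and a phosphatase removes it, leaving a mixture of the two forms in the cell. The peptide map identifies the site, while the yield reflects whatever that mixture does. Phenylalanine removes the phosphorylated form, but it also removes the hydroxyl, so I need to ask whether the hydroxyl has a job of its own.

It can have one in the tail of a Wzc-like kinase, where it binds a neighboring subunit and helps hold the oligomer together. There, phosphate and phenylalanine can break the same contact, and the supposed unphosphorylated mimic can point the wrong way. For such a site I would keep the tail and compare a dead kinase, a phosphatase mutant and the double.

My site is on the transferase, which is a monomer in either state, and its tyrosine touches nothing. There is no contact for the substitution to break. Phenylalanine is a reasonable mimic, and I will follow the existing plan.

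First, I will make the substitution at the native locus and confirm it by sequencing, so that expression stays under normal control.

Second, I will grow independent cultures of mutant and parent in the same medium and harvest them at the same growth stage.

Third, I will isolate the polymer, measure its sugar content, subtract a medium blank and divide by biomass.

Fourth, I will blot for transferase abundance, then immunoprecipitate it and probe for phosphotyrosine. I want similar protein levels, with phosphate present in the parent and absent in the mutant.

If those checks hold, a higher yield from the mutant will indicate that phosphorylation at this site restrains production, and a lower yield will indicate that it helps. I can order the primers this afternoon.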